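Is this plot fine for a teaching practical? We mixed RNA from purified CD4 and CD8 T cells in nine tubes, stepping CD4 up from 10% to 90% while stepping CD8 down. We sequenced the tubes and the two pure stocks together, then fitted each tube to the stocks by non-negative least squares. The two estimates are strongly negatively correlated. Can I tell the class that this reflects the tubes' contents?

Yes. Opposing CD4 and CD8 estimates are suspect in tumors, where a signature gene expressed far above its reference level can dominate squared error and shift signal between the subsets. Your tubes contain only the reference stocks, so there is no outside source of extreme expression, and you pipetted the inverse relationship yourself.

Keep your gene list and plot each estimate against its known input. Removing genes to weaken this correlation would discard real signal. Just remember that success on clean mixtures does not establish accuracy in tumors.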